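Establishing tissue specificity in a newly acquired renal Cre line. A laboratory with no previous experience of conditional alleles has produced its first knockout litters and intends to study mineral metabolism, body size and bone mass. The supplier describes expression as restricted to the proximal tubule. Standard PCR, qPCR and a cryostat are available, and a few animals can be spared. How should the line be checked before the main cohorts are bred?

Test the supplier's claim with both a reporter cross and PCR for the recombined allele, since floxed loci differ in sensitivity.

Start with three existing knockouts and Cre-negative littermates, using kidney cortex as the positive control. Sample gut, liver, parathyroid with thyroid, pituitary, brain, muscle, gonads, marrow, flushed long bone, growth plate and vertebra with disc. Spine and limbs have different embryonic origins, so neither clears the other. γGT-Cre, for example, can recombine in spine while long bone tests negative. Quantify unexpected bands, and kidney deletion, by qPCR. Look for curly tails and crooked backs too, since malformed vertebrae can confound body length and bone density.

Meanwhile, cross to Ai14 and cryosection whole newborns and adult tissues, fixing in 4% paraformaldehyde and decalcifying in EDTA. This reveals even transient embryonic activity. LTL staining confirms proximal tubule identity.

Routinely check ear DNA for germline deletion, and include Cre-only controls, because the transgene itself can affect growth.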